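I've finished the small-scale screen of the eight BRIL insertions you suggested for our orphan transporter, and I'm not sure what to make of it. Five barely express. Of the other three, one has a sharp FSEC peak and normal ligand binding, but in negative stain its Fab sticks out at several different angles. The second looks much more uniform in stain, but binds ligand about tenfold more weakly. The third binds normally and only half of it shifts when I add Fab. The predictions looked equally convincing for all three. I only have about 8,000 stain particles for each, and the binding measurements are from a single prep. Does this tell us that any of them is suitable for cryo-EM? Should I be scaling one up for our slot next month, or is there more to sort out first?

None is proven yet, but I'd spend two weeks on checks and expect to scale up one. My provisional pick is the third, because it binds ligand normally and a partial shift is often fixable.

Titrate Fab to one, two and four molar equivalents by FSEC. A complete shift means Fab was limiting. If it plateaus, check a gel for clipping and consider a misfolded BRIL population. Then isolate the shifted peak and rerun it the next day. If it stays intact, binds ligand and looks uniform in stain, losing half is acceptable.

The first probably has a flexible junction, since even a predicted continuous helix can bend, although different views can mimic that. Your 8,000 particles can reveal gross wobble but cannot predict resolution. If the angle varies within comparable views, try adding or removing one to three junction residues.

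The second may be uniform because it is locked in one state or distorted. Repeat binding for all three on two fresh preps beside wild type, with and without Fab. If the tenfold loss disappears, it becomes my first choice. Otherwise, it is a fallback whose ligand site needs cautious interpretation.

Start expression cultures for the second and third now. Before the slot, collect a few hundred cryo movies with saturating ligand, and commit to whichever shows transmembrane helices in 2D, since a sharp Fab alone is not enough.

If neither does, look for a same-fold relative with a nanobody bound mainly to one short loop. Grafting that loop in place of a dispensable equivalent, then enlarging the nanobody with NabFab, can be more rigid than BRIL. It may not suit your fold, so repeat the binding and 2D checks.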